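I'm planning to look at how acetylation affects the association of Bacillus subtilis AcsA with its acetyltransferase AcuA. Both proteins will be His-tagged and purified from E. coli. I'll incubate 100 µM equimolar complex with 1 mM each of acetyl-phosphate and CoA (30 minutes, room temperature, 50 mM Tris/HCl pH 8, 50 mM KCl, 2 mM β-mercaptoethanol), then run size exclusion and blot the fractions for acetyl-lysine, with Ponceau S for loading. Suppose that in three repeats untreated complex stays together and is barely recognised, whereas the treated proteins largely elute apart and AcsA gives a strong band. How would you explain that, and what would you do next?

The conclusion most at risk is that AcuA catalysed the modification, because acetyl-phosphate and acetyl-CoA can acetylate lysines chemically, and neither untreated complex nor Ponceau staining would reveal this. However, 1 mM donor for 30 minutes at room temperature should modify, very roughly, under one percent of a typical lysine. That could register on a blot, but would hardly separate most of a 100 µM complex. Ligand binding might cause separation independently, but efficient acetylation by the bound transferase explains both observations more simply.

A less visible step is donor formation. AcuA normally uses acetyl-CoA, and modifying most of the AcsA requires about a tenth of the acetyl-phosphate to be converted. The complex might catalyse this, but uncatalysed transfer to CoA could contribute, and even trace E. coli phosphotransacetylase could suffice. This matters for claiming a new enzyme activity, though it would leave the link between acetylation and release intact.

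The likeliest explanation is that acetyl-CoA forms in the mixture and AcuA acetylates AcsA at its catalytic lysine, Lys549, weakening their association. Next, measure site occupancy by mass spectrometry and repeat with AcsA K549R and inactive AcuA, which should largely prevent the signal and release, provided the mutants still form complexes. Compare acetyl-phosphate alone, CoA alone and acetyl-CoA, and test AcsA without AcuA. Finally, measure acetyl-CoA formation with each protein, the complex and no protein, using preparations from a pta deletion strain before calling that activity intrinsic.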